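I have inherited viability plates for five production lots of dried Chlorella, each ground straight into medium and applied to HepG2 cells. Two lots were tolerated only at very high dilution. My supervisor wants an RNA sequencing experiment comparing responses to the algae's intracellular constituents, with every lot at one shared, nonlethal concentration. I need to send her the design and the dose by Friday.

The worst lot would dictate my shared dose, and its limit may mostly reflect dried-on growth medium. I could spend the sequencing budget on extracts too dilute to do anything, or on responses to residue. Filtering the existing lysates won't remove solutes. Nor can I rescale the limits, since the penalty might be twofold for one lot and hundreds-fold for another.

So I'll remake all five, washing while the algae are whole. Each gets two gentle rounds of suspension at 10% w/v in isotonic medium and slow pelleting. Then I'll restore the volume, bead-beat at 4°C, verify rupture and spin at 200 × g for 10 minutes.

I'll compare new and old preparations from 1% down to 0.0001% for as long as the sequencing treatment lasts, narrow down each threshold, and confirm viability at half the lowest washed limit.

The idea that salts are responsible is unproven, so I need controls. I'll dose cells with matching amounts of the washes, repeating the washing if the last does damage, and track protein and pigment losses. Friday's design will leave the dose pending.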